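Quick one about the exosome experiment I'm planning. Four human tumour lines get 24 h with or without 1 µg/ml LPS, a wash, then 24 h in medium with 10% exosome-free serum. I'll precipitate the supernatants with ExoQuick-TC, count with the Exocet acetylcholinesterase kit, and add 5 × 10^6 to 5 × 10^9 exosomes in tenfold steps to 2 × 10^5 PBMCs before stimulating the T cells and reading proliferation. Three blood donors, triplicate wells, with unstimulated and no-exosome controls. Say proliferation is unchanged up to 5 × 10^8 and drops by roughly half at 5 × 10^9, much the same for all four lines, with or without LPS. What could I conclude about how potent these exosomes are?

Let's follow what goes into the top-dose well. ExoQuick-TC is a polymer precipitant, so our pellet contains vesicles, residual polymer and proteins and lipoproteins from the 10% serum, which remain plentiful after exosome depletion. All of these rise tenfold with each dose step, while our no-exosome control gets none.

Could that halve proliferation? At 5 × 10^9 we are adding 25,000 nominal exosomes per PBMC, plausibly the precipitate from millilitres of medium in one small well. That much polymer and serum material could well impair viability or T-cell activation. An effect confined to the top dose, and indifferent to both tumour line and LPS, is just what we would expect from something common to every preparation. A shared vesicle activity remains possible, but we cannot distinguish it here.

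Then we have the count. Acetylcholinesterase is a poor proxy for vesicle number, and serum contributes esterase activity of its own. A twofold error would hardly matter across tenfold steps, but here the error could be much larger. Matching the counts may even mean matching the serum carry-over.

So we could say only that these precipitates are inactive up to 5 × 10^8 kit-equivalents and inhibitory at 5 × 10^9. We could not assign that potency to exosomes, and carry-over is my leading suspect. Let's put cell-free complete medium through the same incubation, precipitation and Exocet assay, add it at matched volumes, and measure PBMC viability. Suppression that exceeds this mock and follows the vesicle fractions through size-exclusion purification would support a real exosome effect.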